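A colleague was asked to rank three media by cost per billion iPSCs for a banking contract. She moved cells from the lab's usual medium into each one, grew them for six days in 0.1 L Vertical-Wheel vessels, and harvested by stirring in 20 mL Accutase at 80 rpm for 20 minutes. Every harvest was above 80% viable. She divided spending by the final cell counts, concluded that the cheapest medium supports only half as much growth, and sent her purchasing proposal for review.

Repeat the comparison with a pre-harvest count for every vessel before ranking costs. The final count reflects both growth and recovery, so the cheapest medium may have grown just as many cells and lost half during dissociation. Viability cannot exclude this, since lysed cells and cells tangled in released DNA are never counted.

1. Set up expendable vessels alongside the usual medium.
2. On harvest day, take 3 mL while stirring keeps every aggregate suspended, usually at 40–60 rpm. Write down the volume left behind.
3. Spin the sample down and give it 20 minutes in 1 mL Accutase at 37°C. Flick at five-minute intervals and triturate only when time is up. Count three times and divide the mean by three to obtain culture density.
4. Harvest as before. Look for even turbidity, and record any strings, surviving aggregates, or oddly clear liquid.
5. Compute percent recovery as 100 × (harvest density × resuspension volume) / (culture density × remaining culture volume).
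6. Derive an acceptance limit from replicate harvests in the usual medium, and investigate anything below it.
7. Where the tube gives far more cells, suspect that the medium has left them sensitive to shear. Both digestions lasted equally long, so shortening the harvest may achieve little. Extending it to clear clumps is risky too, as cells can be lysing while clumps persist.
8. For any such medium, compare slower stirring, gentle dissociation outside the vessel, and several Pluronic concentrations during culture. Neither these remedies nor the shear explanation has been confirmed.
9. Follow recovery, expansion, and morphology through at least three vessel-to-vessel passages with the intended harvest. Log cumulative expansion should form a straight line against time.

Calculate costs only for processes that pass, and stay with the usual medium meanwhile. The proposal should also say that the cells were switched without adaptation, because a medium that fails here might work with adaptation, more feeding, or gentler passaging.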